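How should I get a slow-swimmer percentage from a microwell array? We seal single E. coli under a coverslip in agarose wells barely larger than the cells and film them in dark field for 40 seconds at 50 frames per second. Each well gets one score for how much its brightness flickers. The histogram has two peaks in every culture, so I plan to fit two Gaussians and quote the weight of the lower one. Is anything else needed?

First check whether individual cells move between your two levels. A tightly confined swimmer can alternate between vigorous motion and long slow spells, possibly because walls hinder flagellar bundling. If filmed mostly during a spell, it joins your lower peak and inflates the slow percentage. Every culture will repeat that error.

1. Extract each well's mean intensity over time. In a sliding window of about 5 seconds, compute M(t) = SD(window)/SD(empty well), where SD is the standard deviation. Plot M(t) for individual cells. If they visit both levels, the peaks at least partly reflect temporary states.

2. Film dead and nonmotile controls in identical conditions. Do not use them to discard cells beforehand, since that could remove much of the lower peak.

3. Pool the windows, weighting cells equally. If there are two modes, fit two Gaussians and put the threshold where their weighted densities cross. Otherwise, report the continuous distribution.

4. Find each cell's slow-spell durations and q, its fraction of windows below threshold. Call it persistently slow above 0.9, persistently fast below 0.1, and switching in between. These cutoffs are untested starting points.

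5. Report all three fractions with the observation time. The percentage you want is persistently slow cells over all cells. Say how many of those resemble nonmotile controls, and give mean q separately as time spent slow.

6. Vary the window and cutoffs, and reanalyze shortened videos. If the fraction is still falling at full length, it is an upper bound and you need longer recordings. Forty seconds may well be too short.

7. Obtain uncertainty by resampling cultures and cells, because overlapping windows are dependent.

The size of the bias is poorly established and may depend on well geometry, so compare this result with your planned fit. If no cells switch, that fit is adequate. Claims about free swimming speed still require unconfined tracking.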